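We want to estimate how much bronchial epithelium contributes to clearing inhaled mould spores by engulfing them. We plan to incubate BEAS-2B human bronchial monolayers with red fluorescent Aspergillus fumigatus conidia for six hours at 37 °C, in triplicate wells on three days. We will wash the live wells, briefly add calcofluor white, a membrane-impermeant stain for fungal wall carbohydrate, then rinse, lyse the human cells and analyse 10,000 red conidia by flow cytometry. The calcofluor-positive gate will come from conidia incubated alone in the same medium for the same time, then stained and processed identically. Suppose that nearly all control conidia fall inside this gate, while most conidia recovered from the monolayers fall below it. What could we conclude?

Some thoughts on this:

Your cytometer will report how much calcofluor each red conidium carries. To call a dim conidium engulfed, you need it to be dim because a human membrane kept the dye away, which assumes that it would have stained as brightly as the controls had it been outside.

Dye could be lost during rinsing and lysis, but your controls undergo the same processing and stay positive, so that is an unlikely explanation. Dye could also leak into damaged cells or reach conidia after lysis. That would make engulfed conidia bright, so it cannot account for a dim majority.

The state of the fungal wall matters more. Resting conidia stain weakly with calcofluor. Over six hours in warm culture medium they swell, shed their outer coat and begin to germinate, binding much more dye. Your gate is therefore probably set on swollen spores. If the epithelium slows that development, through contact, secreted factors or competition for nutrients, conidia sitting on top of the cells could stay dim and fall below it. Matching the medium and time does not match the developmental stage, and nine wells would simply reproduce the same bias.

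Then there is the denominator. Washing discards unattached conidia, so even a true engulfed fraction would describe only those retained, and would not show that they were killed.

You could conclude that most retained conidia bind less calcofluor than conidia grown alone, but not yet that most were engulfed. I am confident that the design cannot separate uptake from delayed swelling outside the cells, though I cannot say which dominates. I would add parallel wells in which you lyse first and stain afterwards, treating the conidia-only controls likewise. If the dim population moves into the gate, shielding by the cells is supported and you can estimate uptake among retained spores. If it stays dim, this gate cannot tell inside from outside, and the percentage should not be reported as engulfment.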